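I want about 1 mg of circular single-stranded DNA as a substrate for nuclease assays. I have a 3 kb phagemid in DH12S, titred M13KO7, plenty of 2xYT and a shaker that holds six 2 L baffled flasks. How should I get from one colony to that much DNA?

Best answer: Your culture must expand enormously, and you must choose when to trigger production. Cells born long after a trigger may not produce as their ancestors did, possibly because output fades with division, though that is unproven. Here the trigger is helper infection, so infecting a starter and growing it up could give you dense flasks and no substrate.

With DH12S and M13KO7, yield can follow the number of cells initially infected. Infection near OD600 0.6 can give several times more than at 0.05–0.1, extra helper adds nothing, and later dilution can eliminate the yield.

Grow four uninfected 200 mL cultures to 0.6 and give each 3 × 10¹¹ pfu. Leave them still for 30 minutes, shake for 90, add kanamycin to 75 µg/mL, and shake overnight undiluted. A good flask can exceed 300 µg. Experience varies between labs, so run proteinase K-digested particles from 1 mL on a gel before purifying.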